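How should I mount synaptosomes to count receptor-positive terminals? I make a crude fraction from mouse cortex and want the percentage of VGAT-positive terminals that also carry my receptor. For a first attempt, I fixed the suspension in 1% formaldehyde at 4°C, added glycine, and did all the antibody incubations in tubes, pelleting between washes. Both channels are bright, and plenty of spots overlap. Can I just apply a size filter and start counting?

I would remake the samples, because some overlap may come from an inhibitory terminal stuck to a receptor-bearing neighbor. Formaldehyde itself causes such sticking in suspension, even with a short, cold exposure and a quench. Its reactions are reversible, which probably lets crosslinking continue. Your repeated spins encourage aggregation as well. A size filter misses small doublets and may bias which terminals remain.

Fix with ethylene glycol bis(succinimidyl succinate), sold as EGS, and do the staining on glass. Glycine inactivates leftover EGS permanently.

Have clean polylysine-coated coverslips ready, and make 100 mM EGS in anhydrous DMSO just before use. Take up your freshly prepared fraction in ice-cold PBS, keeping out Tris and other amines that would compete for the reagent. Push it through a 27-gauge needle once. Add 20–25 µL of stock per final milliliter to reach 2–2.5 mM, and fix for 10 minutes. Follow with 30 minutes at 4°C in 50 mM glycine at pH 7.0.

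Now pipette the suspension onto the coverslips and leave it for an hour. Synaptosomes carry a negative surface charge and grip the positive coating well enough to survive staining, so there is no need to spin or crosslink them down. Give them two PBS rinses and 10 minutes in 0.05% Triton X-100, then block and label. Confirm that your antibodies work after EGS.

Even unfixed terminals gather into aggregates, so avoid pauses and extra pellets throughout. Before believing any receptor percentage, label a parallel coverslip for VGAT and VGLUT1. These mostly belong to different terminals, so frequent double labeling warns that your spots are not single particles.

Also plate several dilutions and choose one where accidental neighbors are rare. The evidence that EGS preserves dispersion is visual rather than quantitative, so verify in brightfield that fixed and unfixed aliquots at the same loading have matching size distributions.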